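Can a steady total conceal a large response? In vessel-lining cells, the regulator DLC1 shuts down activation of the signalling protein Rho at the bottom membrane. Active Rho elsewhere keeps whole-cell readings high, so DLC1 appears idle.

In Fabry mouse kidney, enzyme therapy clears some forms of a stored lipid while hydroxylated forms persist, for reasons unknown. Summing them compresses the differences between treatments. In both cases, an unresponsive pool dilutes the signal.

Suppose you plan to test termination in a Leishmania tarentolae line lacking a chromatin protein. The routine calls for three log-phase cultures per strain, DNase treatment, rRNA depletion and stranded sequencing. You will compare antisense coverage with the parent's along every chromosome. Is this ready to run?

This coverage also sums different pools, and abundant unchanged antisense could mask a defect as persistent lipid or distant Rho does. In Trypanosoma brucei, depletion recovers 10–100 times more baseline antisense than poly(A) selection, probably explaining why it misses local peaks after base J loss. Yet it detects the broad rise after histone H4v loss, which selection barely registers. Leishmania may differ, since its readthrough without J is much stronger, so check before trusting either preparation alone.

1. Divide each RNA sample between stranded poly(A) and depleted libraries.
2. Compare parental antisense between them to gauge background.
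3. Calculate mutant-to-parent ratios within each preparation.
4. Inspect termination sites and whole units in both before calling termination normal.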